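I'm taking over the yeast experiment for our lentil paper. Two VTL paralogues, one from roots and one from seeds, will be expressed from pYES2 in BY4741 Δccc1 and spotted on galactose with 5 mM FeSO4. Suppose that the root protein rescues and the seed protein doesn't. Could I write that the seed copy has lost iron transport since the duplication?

That would turn a growth threshold in one strain into an all-or-none difference between proteins. Where the threshold falls depends partly on the host's genetics, so two active proteins can land on opposite sides of it.

The root copy's success wouldn't prove that BY4741 can reveal a weaker sibling. I might be building an evolutionary story on my choice of yeast.

Indeed, VTLs that look inactive in BY4741 Δccc1 can give partial rescue in the W303-derived DY150. Few have been examined, and the reason remains unknown, so I can't predict mine.

I'll test both paralogues in DY150 Δccc1 from the outset, with matching wild-type, empty-vector and VIT1 controls, and interpret no BY4741 negative without that result. If the seed copy fails there too, I'll try less iron and check its accumulation and localisation. Even then, I'll write only that it did not complement in the strains tested.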